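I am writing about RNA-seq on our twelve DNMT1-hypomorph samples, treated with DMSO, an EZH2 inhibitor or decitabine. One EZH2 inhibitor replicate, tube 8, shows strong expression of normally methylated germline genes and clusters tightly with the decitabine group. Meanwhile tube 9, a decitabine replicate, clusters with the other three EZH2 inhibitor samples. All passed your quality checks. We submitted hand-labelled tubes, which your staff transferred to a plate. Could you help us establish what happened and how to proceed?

Tubes 8 and 9 were most likely swapped, since they are adjacent and each matches the other's group. Expression alone cannot show whether this happened during treatment, labelling or our transfer.

We will check the plate map, index assignments and any retained tubes. Please send your treatment records and, if available, test your own RNA aliquots by RT-qPCR for two of those germline genes. LINE-1 methylation in matching cell pellets would independently identify the decitabine culture. Genotyping cannot help within one cell line.

If these checks confirm a swap, relabel the samples and document the correction, with no resequencing needed. Otherwise, we recommend excluding both, leaving three replicates per drug, and checking whether your conclusions also hold with them relabelled.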